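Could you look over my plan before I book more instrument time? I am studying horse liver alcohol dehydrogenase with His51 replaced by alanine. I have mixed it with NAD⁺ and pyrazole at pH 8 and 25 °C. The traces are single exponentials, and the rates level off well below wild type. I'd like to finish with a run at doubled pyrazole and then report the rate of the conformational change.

Spend the booking on other traps. Bound pyrazole must lose a proton and form an adduct, and your mutation disrupts the proton's exit route. Doubling pyrazole cannot hurry that first-order chemistry, which could explain your plateau.

Compare it with trifluoroethanol, which deprotonates without forming an adduct, and caprate, which is already ionized. Provided they bind after closure, all three must share the same closure constants.

Push enzyme (about 2 µM sites) against 0.05–1 mM NAD⁺ plus varied trap, starting with 4–30 mM trifluoroethanol. Excite at 295 nm and collect at 320–340 nm. Repeat with wild type.

With A as NAD⁺ and L as trap, fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). If k_lim and k_lim/K_A fall far below wild type only with pyrazole, suspect its chemistry. If all three agree, your assay stands.

For the paper, extract closing and reopening constants from a global numerical fit of the fastest trap's traces, letting each enzyme species have its own brightness. Call them estimates, since that trap may still be partly limiting.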